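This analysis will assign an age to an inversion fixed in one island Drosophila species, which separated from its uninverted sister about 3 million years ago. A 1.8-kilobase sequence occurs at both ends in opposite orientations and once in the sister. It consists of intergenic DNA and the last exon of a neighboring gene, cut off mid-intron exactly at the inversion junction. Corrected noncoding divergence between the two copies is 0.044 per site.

Inverted copies form during repair of staggered breaks, or when an inversion separates older tandem genes, in which case their divergence overstates its age. Here the repeat is an arbitrary stretch containing a gene fragment that ends at the junction, as staggered breaks produce. We will therefore date the inversion directly from the copies. With a neutral rate of 0.011 per site per million years, T = K/(2r) = 0.044/0.022 = 2 million years. This falls after the split from the sister species and will be reported, with its uncertainty, as the inversion's age.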